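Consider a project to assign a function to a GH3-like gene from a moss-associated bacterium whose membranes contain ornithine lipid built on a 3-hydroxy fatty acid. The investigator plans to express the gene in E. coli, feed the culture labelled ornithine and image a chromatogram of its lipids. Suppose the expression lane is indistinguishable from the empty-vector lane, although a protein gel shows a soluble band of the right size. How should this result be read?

A host's lipids show what an enzyme made under the conditions the host provided, and those may not include its substrates. Matching lanes therefore leave activity undecided. The GH3-like enzyme OlsH can be silent in living E. coli yet clearly active in supplemented lysate. Its silence in cells is thinly documented and unexplained, and each homologue needs its own test.

Assay expression and control extracts, at 1.5 mg/mL protein, with palmitate and the expected hydroxy acid separately. Both are needed because the hydroxy acid can give a far weaker signal, as it does with OlsH. Dry 10 µL of 200 mM acid with 100 µL of 0.1% Triton X-100, and sonicate for 20 minutes in 10 µL of 1 M Tris (pH 7.9). Incubate for 30 minutes at 30 °C in 200 µL containing 100 µL extract, 4 mM ATP, 2 mM MgCl₂ and 35 µM [¹⁴C]ornithine. Chromatograph the Bligh–Dyer extract.

Two further blanks call for other substrates and a known active enzyme before rejection. If either acid gives labelled lipid absent from the control, retain the gene and confirm the product by LC-MS.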